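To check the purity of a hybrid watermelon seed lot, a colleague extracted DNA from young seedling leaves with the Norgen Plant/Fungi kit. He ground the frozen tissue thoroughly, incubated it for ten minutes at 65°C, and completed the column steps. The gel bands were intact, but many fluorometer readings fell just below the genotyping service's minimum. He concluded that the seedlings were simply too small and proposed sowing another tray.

Before resowing, he should try lysing for ten minutes at about 25°C. In this CTAB kit, heating can cost DNA, perhaps by freeing polysaccharides that impede column binding. Young watermelon leaves may yield around half again as much unheated, often with better A260/A230. The evidence is limited, so he should halve about ten spare frozen powders by mass, change only the temperature, and calculate exp(mean(ln(unheated yield / heated yield))) from fluorometry. A value clearly above one supports switching. Grasses and SDS-based kits should still start with heat.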